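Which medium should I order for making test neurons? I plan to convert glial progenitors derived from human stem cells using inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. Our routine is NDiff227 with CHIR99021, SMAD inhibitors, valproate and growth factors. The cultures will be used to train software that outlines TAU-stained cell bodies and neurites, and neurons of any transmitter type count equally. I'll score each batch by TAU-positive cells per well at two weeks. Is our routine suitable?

Lmx1a and Nurr1 suggest a dopaminergic experiment, but your software accepts any TAU-positive neuron, and that settles the choice. Your routine medium is suitable.

The medium becomes a problem when someone needs dopaminergic neurons from these progenitors and factors. NDiff227 with the cocktail leaves only a few percent of neurons positive for tyrosine hydroxylase (TH). Neurobasal with vitamin A-free B27, growth factors and no cocktail gives roughly ten times that fraction or more. Anyone after TH-positive cells should switch, and a TAU count would never tell them so, because overall neuron yield is similar in the two media.

For you, overall yield is the whole goal. Switching would give you about as many neurons to outline, with more dividing cells left among them.

Keep the factors induced with doxycycline, feed with your established formulation, and fix at two weeks. Stain for TAU and count positive cells per well as planned. Order the NDiff227 and the usual cocktail, and start collecting training images.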